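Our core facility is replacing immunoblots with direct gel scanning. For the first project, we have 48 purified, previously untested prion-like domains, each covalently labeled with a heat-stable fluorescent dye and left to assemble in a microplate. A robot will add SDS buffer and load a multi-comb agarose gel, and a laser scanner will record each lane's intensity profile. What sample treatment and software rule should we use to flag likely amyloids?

The standard rule flags an unheated smear that disappears on boiling, but it would reject amyloids that partly survive heat or migrate only after heating. Have the robot duplicate the plate after adding SDS, then hold one copy at boiling temperature for about 7 minutes and leave the other unheated. Flag any domain whose polymer-region signal clearly exceeds the soluble control in either profile, regardless of collapse. Include a heat-sensitive amyloid to verify heating. How often these resistant patterns occur is unknown, so check flagged assemblies with thioflavin T.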